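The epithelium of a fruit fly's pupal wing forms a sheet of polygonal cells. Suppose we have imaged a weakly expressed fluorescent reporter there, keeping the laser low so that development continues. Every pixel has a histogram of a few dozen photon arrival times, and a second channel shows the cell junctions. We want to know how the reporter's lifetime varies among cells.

Ordinarily we would fit small pixel kernels, but sparse decays can yield lifetimes that are too short.

Pixel counts are independent Poisson variables, so their sum is also Poisson. If a cell's pixels share one decay, adding them preserves its shape while filling its tail.

Therefore, sum each complete cell's raw counts into h(t), dropping a one-pixel rim. Require 300 photons, fit two exponentials by maximum likelihood, and take τm = a₁τ₁ + a₂τ₂ with normalized amplitudes. This may exceed the kernel value, possibly because the tail now constrains the fit.

Amplitudes and lifetimes still trade off, so each repeats poorly. Direct averages over photons avoid that trade. Compare cells using the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the repetition rate.

Findings differ between laboratories and may not extend to wings. Measure the offset by running both analyses, then see whether thinning the photons or changing estimator alters it. Use one analysis throughout any comparison.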